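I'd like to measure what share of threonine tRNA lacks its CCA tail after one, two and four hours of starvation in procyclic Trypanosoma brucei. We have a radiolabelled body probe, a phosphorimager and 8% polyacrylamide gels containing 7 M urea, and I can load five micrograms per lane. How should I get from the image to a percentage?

Before dividing anything, you need to name two bands whose contents differ in length by only about 4%. At such small differences, a gel need not sort by size, perhaps because some folding persists even in denaturant. If you called your faster band trimmed, you would actually be measuring intact tRNA, and tail loss would look like tail gain.

In starved T. brucei, on your gel, the CCA-less threonine tRNA is the upper band, three nucleotides shorter though it is. Establish that from the ends. Deacylate an aliquot and ligate an adapter with a splint requiring the full tail, which should shift only the lower band. Check that the upper band disappears on refeeding and that tailless sequencing reads rise and fall with it. When all three agree, report 100 times the upper signal over the sum of both, leaving out the half molecule near 37 nucleotides.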